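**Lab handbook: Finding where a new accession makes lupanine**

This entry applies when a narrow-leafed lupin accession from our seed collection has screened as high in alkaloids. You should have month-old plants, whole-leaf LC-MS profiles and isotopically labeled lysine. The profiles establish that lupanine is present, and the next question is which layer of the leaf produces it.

Most people would first incubate peels in label, but isolated epidermis loses nearly its entire alkaloid content within hours and can look inactive.

1. Feed intact detached leaves 5 mM labeled lysine through the petiole, so the epidermis stays attached.
2. Sample in triplicate at 0, 6, 10, 18 and 24 hours, because new lupanine spreads.
3. Peel at harvest and freeze both fractions immediately to prevent losses.
4. Compare labeled lupanine abundance and percentage, since sources tend to lead in both.
5. Measure labeled lysine, because uneven delivery can mimic a source.
6. Confirm by early mass spectrometry imaging and biosynthetic gene expression, because rapid import remains possible.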